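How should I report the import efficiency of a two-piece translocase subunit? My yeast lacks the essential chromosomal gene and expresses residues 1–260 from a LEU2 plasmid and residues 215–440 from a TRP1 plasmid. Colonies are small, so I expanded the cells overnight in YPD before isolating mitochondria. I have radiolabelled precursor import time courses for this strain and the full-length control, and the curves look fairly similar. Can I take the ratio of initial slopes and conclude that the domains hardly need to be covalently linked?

Your fragments share residues 215–260, and the cells spent a night without marker selection. Recombination through that shared coding sequence could restore the intact gene, so your slopes may partly measure full-length protein. Survival does not guarantee that both plasmids remain, because a rebuilt gene makes the second one dispensable.

Revertants also gain ground quickly. Their ratio to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is elapsed time and Tr and Ts are the revertant and split-strain doubling times. Assuming three and six hours, that is sixteenfold per day. The bias is towards wild type, which favours the very conclusion you want to draw.

1. Return to a stock that has stayed under selection. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan for every plate, starter, preculture and main culture. Above all, keep the final overnight in this medium.
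2. Start at 30°C on glucose, since a weak import strain may not tolerate lactate or heat.
3. Measure Ts in that medium and allow Ts × log2(target OD/starting OD) per stage. Treat unexpectedly fast growth as a warning.
4. Grow the full-length control, carrying both markers, in the same medium. Harvest both in logarithmic phase, increasing the volume if you need more mitochondria.
5. Immunoblot every preparation beside the control with antibodies recognising both fragments. Discard split preparations showing full-length protein. Selection probably removes recombinants that lose a marker, but some could keep both.
6. Repeat the imports with equal amounts of mitochondrial protein, then divide the split strain's initial slope by the control's.

Evidence for overnight reversion is limited and the mechanism is unconfirmed, so blot your existing mitochondria to see whether it happened to you. Do not assume that trimming the overlap will fix things, since both fragments may need it for stable expression.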